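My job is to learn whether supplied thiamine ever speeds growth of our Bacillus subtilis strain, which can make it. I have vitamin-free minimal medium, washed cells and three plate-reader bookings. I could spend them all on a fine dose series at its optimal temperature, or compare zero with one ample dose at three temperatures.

The dose series varies supply while keeping demand comfortable. If nothing is limiting, no dose can help. I'm reminded of splicing inhibitors, whose suppression of stress granules, clumps of stalled RNA and protein, is invisible until cells are stressed enough to form them. My optimum could be that unstressed control, giving a flat curve and an unjustified "never".

In Staphylococcus aureus, biotin's growth benefit can be absent at 37°C and substantial at 30°C. That isn't found consistently across labs, and thiamine in Bacillus may behave differently, so I need to check. I'll take the second design, running both treatments below, at and above the optimum, long enough for the slowest culture. I'll compare exponential doubling times within each temperature, then repeat any difference.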